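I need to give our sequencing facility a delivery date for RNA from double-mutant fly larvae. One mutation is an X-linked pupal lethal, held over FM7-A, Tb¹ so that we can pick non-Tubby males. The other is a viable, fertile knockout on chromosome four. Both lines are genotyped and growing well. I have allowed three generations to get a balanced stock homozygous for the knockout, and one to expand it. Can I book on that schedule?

Hold the booking, because that stock cannot be established as designed. FM7-A is an X;4 translocation, and its rDNA and vital X-tip genes travel on an unmarked fourth. Balancer males homozygous for your knockout would lack those genes and die.

Add generations to rebalance the lethal over fluorescent FM7c, setting up spare crosses because X and fourth-chromosome ratios may be skewed meanwhile. Then fix the knockout, confirming by PCR that the wild-type allele is gone. Book once that stock breeds true, and collect nonfluorescent male larvae for your RNA.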